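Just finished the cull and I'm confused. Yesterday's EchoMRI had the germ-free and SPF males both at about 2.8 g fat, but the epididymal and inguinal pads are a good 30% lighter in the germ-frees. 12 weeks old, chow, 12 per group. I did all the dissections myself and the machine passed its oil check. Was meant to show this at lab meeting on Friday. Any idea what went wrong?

Probably nothing went wrong with your dissection. My best bet is the enlarged germ-free caecum, which holds about 3 g of wet contents that the EchoMRI can partly misread as fat, enough to hide leaner mice. An oil check wouldn't reveal that, and smaller pads are plausible in germ-free mice.

1. Check the caecal explanation first. Plot scanned fat against summed pad weight by group. Higher or more scattered germ-free readings at the same pad weight would support it, as would a discrepancy that tracks caecal weight, if recorded. The error varies too much for a fixed correction, and rescanning carcasses without the caecum can add its own error, raising fat readings in SPF mice.
2. The fat may be elsewhere, since two depots hold only part of the total. If you kept the carcasses, weigh the other depots and measure liver triglyceride. Chemical carcass lipid extraction would settle it.
3. The comparison may be skewed by normalisation. If the 30% is relative to body weight, the caecum inflates the denominator, so compare absolute grams. Yesterday's lean mass is still usable as a covariate for size.

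On Friday, lead with the pad weights as your index of adiposity, and explain that the matching scans can't establish equal body fat. Say that the dissection was unblinded, since the caecum gives the group away. Next time, have one person remove and weigh it, and a second, blinded person dissect the pads to fixed boundaries.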